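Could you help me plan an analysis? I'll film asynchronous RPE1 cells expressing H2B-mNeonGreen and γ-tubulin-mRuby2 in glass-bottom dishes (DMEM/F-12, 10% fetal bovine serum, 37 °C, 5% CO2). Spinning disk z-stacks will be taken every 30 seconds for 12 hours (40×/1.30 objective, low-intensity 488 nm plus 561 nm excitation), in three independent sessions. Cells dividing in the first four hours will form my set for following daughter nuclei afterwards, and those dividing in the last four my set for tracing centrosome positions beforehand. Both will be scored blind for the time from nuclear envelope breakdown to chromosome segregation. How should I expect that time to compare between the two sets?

I start from the fact that an asynchronous culture should give the same mitotic timing throughout, roughly 20 minutes for RPE1, provided filming changes nothing. But these sets differ in their light history. A stack every 30 seconds makes 1,440 stacks, so the average early cell enters mitosis after about 240 and the average late cell after about 1,200.

Is low intensity enough protection? Spinning disk imaging is fairly gentle, but this schedule delivers ten times the dose of five-minute sampling. With perhaps 20 planes, a late cell has received roughly 24,000 exposures per channel. Blue light generates reactive oxygen species through the chromatin-bound fluorophore and flavins in the cells and medium, and the resulting damage can slow chromosome alignment and delay anaphase. I doubt that dose is harmless when the signal must resolve centrosomes. Medium drift worries me much less over 12 hours in a humidified chamber.

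I would expect the late set to take longer, with more stragglers, although the size of the delay needs measuring. I wouldn't pool the sets as equivalent. I'd compare them with a dish kept dark on the stage for eight hours and filmed for the last four. If that matches the early set, I'd shorten the movies, reduce the planes or sample less often.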